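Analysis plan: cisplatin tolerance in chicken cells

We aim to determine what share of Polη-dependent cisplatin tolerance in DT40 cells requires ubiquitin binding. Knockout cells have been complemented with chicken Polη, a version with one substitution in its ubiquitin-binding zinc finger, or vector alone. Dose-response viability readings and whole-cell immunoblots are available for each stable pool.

Attribution will await a nuclear-targeted deletion of the finger, verified for folding and polymerase activity. In human Polη, substitutions can reduce chromatin accumulation and cost more UV protection than removing the domain, exaggerating the need for binding. Whether this extends to our system is unknown, so we will fractionate all pools before and after treatment. If the substituted protein is scarce on chromatin and rescues less than the deletion, we will report (control − deletion)/(wild type − vector), using doses leaving 37% survival. The control will be full length, with any deleted PCNA-binding motif mutated. Disabling all such motifs in both will test redundancy.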